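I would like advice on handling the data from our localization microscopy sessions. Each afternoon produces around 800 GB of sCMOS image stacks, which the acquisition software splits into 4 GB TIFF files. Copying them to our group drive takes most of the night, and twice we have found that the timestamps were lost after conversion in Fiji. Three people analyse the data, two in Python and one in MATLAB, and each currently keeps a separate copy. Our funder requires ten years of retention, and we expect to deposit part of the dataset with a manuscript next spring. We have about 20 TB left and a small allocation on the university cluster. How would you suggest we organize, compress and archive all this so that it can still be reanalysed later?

I would keep one read-only, losslessly compressed master copy that everyone analyses, plus an independent archive. Your 20 TB holds only 25 sessions uncompressed, or roughly 50 to 75 compressed, so request institutional archive storage now.

- Archive the original TIFFs and metadata files, packed per acquisition with tar and zstd, in two locations with checksums. Tape is usually cheapest for ten years.
- Convert active datasets by script to HDF5 with shuffle and gzip, chunked by frame, which Python and MATLAB both read natively. OME-Zarr is better for cloud access, but less convenient in MATLAB.
- Bypass Fiji for conversion. Extract per-frame timestamps from the originals with tifffile into a CSV, and verify pixels, frame counts and times before deleting anything.
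- Organize by date, sample and acquisition, including settings and the camera's offset, gain and variance maps.
- Compress on a local SSD before transfer, and crop the camera region when acquiring. A 10 Gb link with fast disks can move 800 GB in under half an hour.
- Run localization once on the cluster, then share the small tables with versioned code and parameters. Retire the personal copies.

For the manuscript, deposit the underlying raw stacks, calibrations and tables in the BioImage Archive, with code on Zenodo. Test a full restore now and then yearly.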